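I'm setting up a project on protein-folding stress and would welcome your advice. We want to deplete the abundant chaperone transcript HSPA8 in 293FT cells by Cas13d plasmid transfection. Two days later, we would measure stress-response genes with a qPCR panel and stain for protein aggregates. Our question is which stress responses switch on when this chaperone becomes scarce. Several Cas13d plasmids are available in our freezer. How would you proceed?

Begin with hfCas13d, even if it leaves slightly more HSPA8 behind. When DjCas13d targets a message this plentiful in transfected 293FT cells, hundreds of other genes typically change, and you could read some as folding stress. Sharp rRNA bands do not exclude this. hfCas13d delivers roughly the same knockdown with far fewer changes, though it can still cause some.

Because experience differs among laboratories, verify the advantage on one plate. Set up both enzymes with a shared HSPA8 spacer and with a non-targeting spacer, in three or more replicates each. Pair each enzyme with its own direct repeat, and express untargeted mCherry from a separate gene. At 48 hours, quantify HSPA8 by qPCR and find how far mCherry falls from each enzyme's control.

Stay with hfCas13d provided that depletion is sufficient and the fall is no worse than with DjCas13d. Otherwise, sequence both against their controls before any switch, however normal the reporter looks. Then repeat the main stress findings with RNA interference, and build the project on the responses that both methods produce.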